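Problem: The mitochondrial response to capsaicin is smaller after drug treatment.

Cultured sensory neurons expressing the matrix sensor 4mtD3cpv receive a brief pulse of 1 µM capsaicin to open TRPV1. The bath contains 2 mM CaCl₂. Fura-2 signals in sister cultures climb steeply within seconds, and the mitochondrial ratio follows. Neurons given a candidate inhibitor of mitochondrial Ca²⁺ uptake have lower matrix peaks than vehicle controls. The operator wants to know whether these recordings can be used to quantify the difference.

Keep the 4mtD3cpv recordings and compare their peak ratio changes. This sensor can miss the response when intracellular TRPV1 leaks Ca²⁺ slowly from the ER, because SERCA recaptures much of it and the matrix stays near rest. That situation calls for the more sensitive mito-R-GECO1. Here, surface channels admit Ca²⁺ from a 2 mM bath, producing a large, fast load that the ratio already follows.

1. Subtract background from both emission channels and divide FRET acceptor emission by donor emission to obtain R.
2. Average the frames before capsaicin to obtain R₀, then find the peak (R − R₀)/R₀ for each neuron.
3. Check that control peaks lie below the maximum obtained with ionomycin in Ca²⁺-containing buffer. If they reach it, use a probe of lower affinity.
4. Compare drug and vehicle across independent cultures, including the fraction of neurons responding.
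5. Compare cytosolic peaks too, since reduced entry would also reduce mitochondrial uptake.

A lower matrix peak with an unchanged cytosolic peak supports an effect on mitochondria. A higher-affinity sensor could saturate and conceal that difference.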